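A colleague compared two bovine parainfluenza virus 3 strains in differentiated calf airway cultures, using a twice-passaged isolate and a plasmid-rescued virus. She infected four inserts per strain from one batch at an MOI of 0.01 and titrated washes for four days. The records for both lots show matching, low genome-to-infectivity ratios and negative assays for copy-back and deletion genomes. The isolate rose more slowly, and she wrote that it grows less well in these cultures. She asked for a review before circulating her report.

The question to raise about this pairing is whether the inocula differed in something the titration could not see. Passaged stocks can accumulate defective interfering particles, which compete with complete virus and can induce interferon. When their abundance is unknown or unequal, an MOI of 0.01 can make one strain appear less fit. The remedy then is to compare at 0.001, 0.01 and 0.1, give priority to the lowest dose, and regard a shortfall limited to higher doses as a likely property of the stock.

Her lot records already answer that question. The very stocks she used were examined directly, neither showed defective genomes, and neither carries an excess of genomes per infectious unit. Passage history is only a reason to suspect what these assays have looked for. Her single-dose design is appropriate, and the review can follow the ordinary steps.

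1. Check that each inoculum equaled 0.01 times the counted cells per insert, and that the back-titrations agree. Unequal input would shift the curves from the outset.
2. Confirm that all eight inserts became infected and that wash volumes and collection times were the same for both strains.
3. Convert titers to logarithms and plot every insert, marking any values below the detection limit.
4. Fit strain, time and their interaction, with a random effect for insert, because successive washes from one culture are not independent.
5. Report the difference and its confidence interval during the rising phase, since curves can converge once susceptible cells run short.
6. State the dose, culture batch and stock checks in the methods so that readers can see what the claim covers.

Provided the routine checks pass and the interval excludes zero, her conclusion stands for these cultures and conditions. She can circulate the report without infecting further inserts.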